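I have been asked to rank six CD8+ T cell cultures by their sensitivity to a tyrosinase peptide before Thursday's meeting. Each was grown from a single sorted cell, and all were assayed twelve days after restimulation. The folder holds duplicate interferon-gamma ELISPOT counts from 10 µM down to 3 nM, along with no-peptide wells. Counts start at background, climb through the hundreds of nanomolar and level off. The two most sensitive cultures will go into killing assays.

Can one midpoint fairly describe each culture? In a polyclonal line it might not, because EC50 follows the majority and can miss a few highly sensitive clones. I would then titrate to about 10 pM and compare the lowest doses still above background. But each of these cultures came from one cell, so there is no minority clone to overlook. The existing doses also cover both ends of the curves. I will subtract background, fit one sigmoid per culture, check the residuals and recommend the two lowest EC50s, with confidence intervals.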